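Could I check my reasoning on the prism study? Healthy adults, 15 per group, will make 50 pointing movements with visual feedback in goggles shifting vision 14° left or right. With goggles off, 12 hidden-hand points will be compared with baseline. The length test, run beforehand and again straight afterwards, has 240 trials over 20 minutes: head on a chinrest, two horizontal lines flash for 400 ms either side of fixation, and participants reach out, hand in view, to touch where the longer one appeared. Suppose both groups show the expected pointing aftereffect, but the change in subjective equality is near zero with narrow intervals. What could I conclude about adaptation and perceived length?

You could conclude that pointing adapted, but you couldn't conclude that adaptation leaves perceived length unchanged, because your length test is likely to remove the adaptation while you measure it.

I keep coming back to how people respond. With the goggles off, they reach to a location and see where their hand lands, which is just how you would deliberately wash out a prism aftereffect. You build the adaptation with 50 movements, then give 240 under normal vision. Most of the pointing aftereffect would probably be gone within roughly the first few dozen reaches, so the bulk of your psychometric function would come from people who are largely back to baseline.

Could the 12 hidden-hand points reassure us? They only establish that adaptation was present before the test began. Having both prism directions doesn't help either, since washout pulls both groups towards zero. The narrow intervals would tell you that the average shift over those 20 minutes was small, but a real shift lasting 24 trials would be diluted about tenfold. A perceptual effect might outlast the motor one, and your result would count against a sizeable effect that survives all that reaching, but that is a much narrower claim than you want.

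I'd have participants answer aloud or by keypress, with their hands still and hidden, in both sessions. Asking for the longer line in some blocks and the shorter in others would help separate perception from a bias towards one response side. Then repeat the hidden-hand pointing after the length test, and consider splitting the trials into blocks with brief re-adaptation between them. If the aftereffect is still there at the end and subjective equality hasn't moved, you would have good evidence against any shift larger than your intervals allow.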